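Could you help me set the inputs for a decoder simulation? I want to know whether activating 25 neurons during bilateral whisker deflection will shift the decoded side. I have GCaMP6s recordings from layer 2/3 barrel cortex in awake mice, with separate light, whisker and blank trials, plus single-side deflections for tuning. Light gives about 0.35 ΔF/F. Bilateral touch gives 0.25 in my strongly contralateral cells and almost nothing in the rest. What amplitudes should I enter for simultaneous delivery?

Enter two amplitudes. Give the strongly contralateral cells the full sum, 0.35 + 0.25 = 0.60 ΔF/F. Give untuned and ipsilateral-preferring cells their sum minus about 0.1, which here is 0.25.

Touch recruits inhibition, but the net loss falls on cells it drives poorly. Discounting everyone would understate your tuned cells, and simply adding would overstate the rest. Either mistake shrinks the contrast your decoder reads.

The 0.1 rests on limited evidence, so vary it in the simulation, then measure each group's shortfall with interleaved combined trials.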